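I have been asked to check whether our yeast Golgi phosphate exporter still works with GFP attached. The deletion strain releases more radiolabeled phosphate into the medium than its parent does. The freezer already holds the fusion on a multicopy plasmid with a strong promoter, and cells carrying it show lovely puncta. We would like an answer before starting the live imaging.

The usual move is to transform that plasmid and expect release to fall, but overexpression can raise release as much as deletion. A faint fraction probably reaches the plasma membrane and exports phosphate, even with healthy growth and mostly Golgi fluorescence. I will instead compare two native-promoter integrants in the deletion background with parent and deletion, checking transcripts and calculating medium counts / (medium + cell counts). Parental efflux means the fusion works. The plasmid gets its own gain-of-function experiment, in the parent against empty vector, since not every transporter behaves this way.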